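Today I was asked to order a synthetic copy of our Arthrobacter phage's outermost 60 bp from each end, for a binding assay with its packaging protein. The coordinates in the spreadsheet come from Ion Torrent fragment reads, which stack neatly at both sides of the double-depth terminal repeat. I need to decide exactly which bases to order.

My probes could miss a real end entirely. Losing terminal fragments moves stacks and depth steps together, possibly 75 bp inward, even with the opposite end correct. That estimate has little evidence behind it, so padding the order guarantees nothing. I will first run Sanger reactions on virion DNA, priming outward from 150–250 bp inside each repeat boundary. Where the signal halves, the base before the extra A will anchor each probe. For now, I am marking the coordinates approximate and the repeat length a likely minimum.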